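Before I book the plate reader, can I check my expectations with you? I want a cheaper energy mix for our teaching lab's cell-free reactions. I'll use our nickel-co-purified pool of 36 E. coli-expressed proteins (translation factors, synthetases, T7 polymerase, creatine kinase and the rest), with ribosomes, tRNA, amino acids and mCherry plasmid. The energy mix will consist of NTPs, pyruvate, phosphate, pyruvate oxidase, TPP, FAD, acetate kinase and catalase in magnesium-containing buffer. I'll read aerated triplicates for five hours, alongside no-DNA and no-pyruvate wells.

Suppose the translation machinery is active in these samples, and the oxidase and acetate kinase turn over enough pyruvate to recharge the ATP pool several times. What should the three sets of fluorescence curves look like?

Pyruvate oxidase, with TPP and FAD, turns pyruvate, phosphate and oxygen into acetyl phosphate, carbon dioxide and peroxide. Catalase clears the peroxide, acetate kinase uses the acetyl phosphate to recharge ADP, and the recycling kinases in your pool pass that energy on to GTP. Sustained translation therefore depends on pyruvate.

You do still have creatine kinase in there, so could it supply ATP that you'd credit to the new pathway? It would need creatine phosphate, and you aren't adding any. E. coli doesn't make it, so none should come with the purified proteins either. To drain ATP at a meaningful rate, the enzyme would need creatine, which is also absent. It's just a passenger, and it's the same in every well.

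That leaves the starting NTPs as the only fuel without pyruvate. Each mCherry costs roughly a thousand high-energy phosphate bonds, and transcription and idle hydrolysis take their share, so that supply will soon run down. Recharging it several times should buy substantially more protein.

I'd expect the complete reactions to lag for roughly half an hour to an hour while mCherry is made and matures, then rise clearly and bend towards a plateau over the following hours. The no-pyruvate wells should show at most a small early rise and level off much lower. The no-DNA wells should stay near background. Go ahead and book the reader.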